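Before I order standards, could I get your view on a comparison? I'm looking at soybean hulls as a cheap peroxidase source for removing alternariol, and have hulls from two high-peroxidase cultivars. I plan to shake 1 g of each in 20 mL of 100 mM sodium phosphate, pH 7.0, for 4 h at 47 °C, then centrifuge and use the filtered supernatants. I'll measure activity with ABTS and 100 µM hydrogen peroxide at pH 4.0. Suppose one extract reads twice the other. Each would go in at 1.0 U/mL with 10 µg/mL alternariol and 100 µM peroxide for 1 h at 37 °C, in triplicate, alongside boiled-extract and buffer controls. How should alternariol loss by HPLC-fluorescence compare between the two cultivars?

Dosing both extracts at 1.0 U/mL cancels the twofold difference, because you simply add half as much of the stronger one. Both cultivars supply essentially the same seed-coat peroxidase, which tolerates 47 °C easily, so equal ABTS units should mean nearly equal activity towards alternariol at a common reaction pH.

That would fail if some of those units belonged to laccase, which oxidises both substrates using oxygen and would also disappear on boiling. To distort the comparison, though, it would have to supply a sizeable share of the activity and differ between cultivars. Hulls from high-peroxidase cultivars are exceptionally rich in soluble peroxidase, whereas plant laccases tend to be wall-bound and much slower, so I would expect a negligible contribution. An ABTS reading without peroxide would confirm that in minutes.

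The weaker extract also brings twice as much hull material, including phenolics that could compete for peroxide or adsorb alternariol. Your alternariol is about 39 µM, needing roughly 20 to 40 µM peroxide for initial oxidation, so 100 µM leaves some margin. Competitors would have to consume tens of micromolar peroxide to open a large gap. With an active extract well diluted into the reaction, a minor difference is more likely, and the boiled controls will reveal appreciable adsorption.

I would expect about the same alternariol loss from both cultivars, measured against their controls, with no twofold advantage for the stronger extract. The absolute percentage can't be predicted from ABTS units and will depend on your reaction pH. The stronger cultivar's benefit is economic, since it provides the same dose from half the mass of hulls. Go ahead and order the standards; if you also want to show that yield advantage, compare equal extract volumes at a time point before removal levels off.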